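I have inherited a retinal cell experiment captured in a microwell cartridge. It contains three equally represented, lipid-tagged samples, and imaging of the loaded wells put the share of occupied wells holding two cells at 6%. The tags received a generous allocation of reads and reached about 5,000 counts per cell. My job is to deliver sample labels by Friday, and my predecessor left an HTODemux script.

I am far above the roughly 100 counts that clean tags need. Past an optimum, HTODemux and GMM-Demux can turn ever more singlets into doublet calls, so I will use deMULTIplex2.

Imaging gives me an independent target: two thirds of doublets span samples, so I expect 4%. Evidence for microwells is lacking, so I will downsample and see whether either caller climbs past that with depth.

I must also check for scarce doublets and excess unassigned cells. Falling back on hashSolo or permissive hashedDrops could hide doublets, and default hashedDrops could strand singlets.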